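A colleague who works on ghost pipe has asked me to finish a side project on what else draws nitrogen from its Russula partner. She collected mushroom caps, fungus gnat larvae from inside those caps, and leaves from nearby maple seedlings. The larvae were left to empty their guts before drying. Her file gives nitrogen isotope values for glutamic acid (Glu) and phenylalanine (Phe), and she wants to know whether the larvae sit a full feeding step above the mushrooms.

Can I trust Phe as the baseline here? For the ghost pipe itself I could not. Plants fed by fungi can end up with Phe far heavier than their supplier's and Glu about the same, which drags their apparent trophic position down to that of an autotroph. But her consumers are insects. They carry dietary Phe into their tissues with little isotopic change, and sharing a fungus with ghost pipe does not alter that. The conventional approach is right.

I will pair each larval sample with its own cap and calculate trophic position for both as (Glu − Phe + 8.4)/7.6 + 1. The maple leaves give me a baseline check, since they should come out close to 1, and I expect the caps at about 2–3.

Then I will subtract each cap's position from that of its larvae and report the mean difference with a confidence interval. A difference near one, with Glu up about 7–8‰ and Phe nearly steady, would answer her question with a yes.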